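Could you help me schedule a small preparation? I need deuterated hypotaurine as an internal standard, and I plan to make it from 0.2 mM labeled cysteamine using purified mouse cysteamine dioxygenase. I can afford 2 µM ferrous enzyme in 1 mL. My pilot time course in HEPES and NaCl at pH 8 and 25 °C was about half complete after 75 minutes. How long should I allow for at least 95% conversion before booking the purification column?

Put the reaction in 55% glycerol before booking. This raises kcat/KM about sevenfold, apparently by helping cysteamine grip the iron through both sulfur and nitrogen. Sucrose, PEG-200 and albumin would inhibit.

Use 688 µL of 80% glycerol per milliliter, keeping your final buffer concentrations, and aerate gently throughout.

The half-life is 0.693/((kcat/KM)[E]). Taking roughly 500 M⁻¹s⁻¹, the five half-lives you need last about an hour, against over six in your present buffer. That estimate rests on limited evidence, so first check hypotaurine formation with unlabeled substrate, using diluted samples and glycerol-matched standards.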